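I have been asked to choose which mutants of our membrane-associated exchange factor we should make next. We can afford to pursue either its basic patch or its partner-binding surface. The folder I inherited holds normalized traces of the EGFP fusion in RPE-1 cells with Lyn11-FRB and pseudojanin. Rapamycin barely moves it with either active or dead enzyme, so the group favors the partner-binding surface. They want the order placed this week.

Dropping the basic patch assumes those traces could have revealed PI(4,5)P2 dependence. But Lyn11-FRB might already have displaced the sensitive pool. Both groups contained it, and normalization would conceal the lower start. That interference is known from just one protein, so I need to check ours.

I'll image the factor alone, with anchor, and with everything, keeping expression, total DNA and timing equal. Free EGFP and lipid reporters get separate wells. From membrane and cytosolic means, I'll compare L = 100 × M/(M + C) without rescaling. Full release would leave 100 × L(EGFP)/L(baseline) percent, so a baseline near EGFP makes the old traces uninformative. An unchanged, high baseline makes them a fair test of short-term retention.

I also want an anchor-free answer before ordering. I'll compare roughly 14 hours of constitutive 5-phosphatase IV with inactive enzyme and factor alone, checking that a PI(4,5)P2 probe leaves and a phosphatidylserine probe stays.

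If only active enzyme lowers L, the basic patch remains a candidate, and vesicle binding can test whether the interaction is direct. If both depletion tests are sound and negative, I'll favor the partner surface.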